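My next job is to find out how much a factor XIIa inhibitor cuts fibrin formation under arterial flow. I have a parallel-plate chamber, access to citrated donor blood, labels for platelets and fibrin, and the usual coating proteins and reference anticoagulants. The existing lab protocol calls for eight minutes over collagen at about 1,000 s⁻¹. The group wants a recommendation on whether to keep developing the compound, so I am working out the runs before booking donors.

Fibrin formed on immobilised tissue factor (TF) can remain partly FXIIa-dependent, whereas collagen alone barely clots in eight minutes. If I omitted TF for fear of bypassing FXIIa, I could reject a useful compound because it had so little to inhibit. Collagen/TF will be my primary readout, and inhibition there won't by itself mean poor selectivity.

1. I'll lay down paired 2 µL spots of fibrillar collagen I at 50 µg/mL, wait an hour, rinse, overlay the downstream one with about 500 pM TF, and block.

2. I'll titrate TF using vehicle and corn trypsin inhibitor (CTI). More TF brings onset forward, and I want vehicle fibrin accumulating mostly from four to eight minutes. The evidence is slim and other groups' findings conflict, so this also tests whether the effect holds here. If CTI changes nothing, I'll adjust TF before judging our compound.

3. Every donor gets five conditions: vehicle, compound, CTI at 40 µg/mL from collection, inactivated factor VIIa at 1 µM, and CTI plus inactivated VIIa.

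4. Just before the chamber, I'll mix ten parts blood with one part buffer containing 63 mM CaCl₂ and 32 mM MgCl₂.

5. I'll capture platelets and fibrin every two minutes, set the fibrin threshold above platelet-bound fibrinogen, and note when fibrin first appears.

6. Per donor and surface, I'll take Δ = vehicle coverage − inhibited coverage, then compare surfaces as Δ(with TF) − Δ(without TF). Baselines go in the report, with no percentage inhibition where vehicle sits near background.

Before trusting the numbers, I need to see TF speed fibrin up, inactivated VIIa suppress it, and the two reference blockers do more together than separately. My recommendation will cover these conditions only, since venous shear, soluble TF, heavier TF coatings and static plasma may behave differently.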